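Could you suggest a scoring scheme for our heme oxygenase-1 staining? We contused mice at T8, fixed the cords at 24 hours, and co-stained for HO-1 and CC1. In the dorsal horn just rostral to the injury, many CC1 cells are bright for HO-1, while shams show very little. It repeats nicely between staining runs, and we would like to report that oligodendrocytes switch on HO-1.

Grey matter neurons close to a contusion can stain with CC1 by 24 hours, so your HO-1 signal may be neuronal. Neither repeatability nor normal shams can exclude a change caused by injury itself. Restain with SOX10 and NeuN, accept only CC1 cells with SOX10-positive nuclei as oligodendrocytes, and retest induction per mouse. Evidence on how often this happens is slim, so count CC1/NeuN overlap in both groups. Score white matter separately, as CC1 remains serviceable there. Meanwhile, describe the dorsal horn cells as unresolved and possibly neurons.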